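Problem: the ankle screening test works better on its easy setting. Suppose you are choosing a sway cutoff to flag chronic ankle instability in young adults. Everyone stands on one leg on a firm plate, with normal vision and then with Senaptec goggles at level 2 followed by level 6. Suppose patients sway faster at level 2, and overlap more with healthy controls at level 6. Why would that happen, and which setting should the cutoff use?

These levels differ in both occlusion and flicker rate. Each is clear for 0.1 seconds, but level 2 gives 50% occlusion at 5 Hz, while level 6 gives 82.5% at 1.75 Hz.

In this stance and order, level 6 can fail to add sway. In chronic ankle instability, level 2 can even produce faster sway and better separation from controls, although the evidence for that reversal is thin.

The cause is unknown. Faster flicker may be destabilizing, or extra occlusion may remove little useful information. The strongest rival is practice, because level 6 came second.

Retest both groups with the order counterbalanced where safe, adding eyes-closed trials. Record failures, because discarding them may hide the worst sway. Express velocity as 100 × (strobe − normal) / normal, treat the levels as categories, and test the group-by-setting interaction before pooling anything. If whichever level comes first is worse, add familiarization and repeat.

Build the cutoff on level 2 if its advantage survives both orders. In any case, use one fixed level and report its occlusion and frequency.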